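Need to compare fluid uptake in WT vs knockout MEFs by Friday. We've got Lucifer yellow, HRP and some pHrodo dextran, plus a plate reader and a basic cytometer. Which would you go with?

I'd use Lucifer yellow on the cytometer, since per-cell readings sidestep growth differences between lines. It excites poorly at 488 nm, so use a 405 nm laser with a roughly 525 nm filter if available.

Pulse at 0.5 to 1 mg/mL for 5, 15 and 30 minutes at 37°C. Wash three times in ice-cold PBS/BSA, trypsinize briefly and run cold. Compare medians after subtracting each line's on-ice control, checking forward scatter because bigger cells take up more. If the curves flatten early, add a 1 to 2 minute pulse, since dye leaving the cells can hide a difference in entry.

If the signal is weak, use HRP on the plate reader: pulse at 1 mg/mL, wash six times, lyse in 0.1% Triton, develop with TMB and normalize to protein. Include no-HRP lysates.

Skip pHrodo, because an acidification defect would look like reduced uptake.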